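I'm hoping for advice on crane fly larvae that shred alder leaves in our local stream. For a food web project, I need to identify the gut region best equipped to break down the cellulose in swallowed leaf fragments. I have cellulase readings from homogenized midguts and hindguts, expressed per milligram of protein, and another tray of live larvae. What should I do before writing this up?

Use the remaining larvae to measure the activity surrounding the leaves. Open each region in cold buffer, including the midgut's peritrophic membrane, and gently rinse out the contents. Extract and assay contents, fragments included, separately from walls. Rank regions by total luminal activity per gram of larva.

Your homogenates include epithelial enzymes that probably never touch leaf fragments. These can inflate the midgut enough to put it wrongly first, and protein normalization cannot remove them. This may not hold in crane flies, so check whether the luminal share differs between regions.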